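An edited cell can glow green while making almost none of the protein it was meant to regain. If the fluorescent reporter has its own promoter, it can shine while the corrective sequence stays silent, possibly because that promoter suppresses the native one.

Likewise, canadine vanishes from heated fermentation broth long before its product, berberine, finishes forming. The material probably lingers in partly oxidised forms, so a chemist who measures only disappearance overestimates early production. Both signals can appear with the job unfinished.

Exercise

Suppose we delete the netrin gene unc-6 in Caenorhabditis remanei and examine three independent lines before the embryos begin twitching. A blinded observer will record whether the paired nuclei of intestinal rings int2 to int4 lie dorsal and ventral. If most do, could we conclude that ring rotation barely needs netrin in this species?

Solution

The readout is again separable from the achievement. Nuclear arrangement replaces the glow or the vanished substrate, and cell rotation replaces the product. In C. elegans netrin mutants, unrotated cells can hold dorsal and ventral nuclei, disguising nearly complete failure. That may happen here too, creating a false species difference.

To decide, image gut and surrounding membranes in two colours, alongside stage-matched wild type. In cross-section, boundaries remaining near the dorsal and ventral midlines mean no rotation, wherever the nuclei lie. Both must shift the same way, placing one cell above the other. Follow the original right cell from before rotation, and record backward turns separately.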